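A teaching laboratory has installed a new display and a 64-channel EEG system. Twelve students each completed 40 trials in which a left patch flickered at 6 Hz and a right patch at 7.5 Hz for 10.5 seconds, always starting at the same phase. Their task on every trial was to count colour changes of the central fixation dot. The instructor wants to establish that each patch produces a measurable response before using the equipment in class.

Periodic flicker drives a response whose phase repeats from trial to trial, whereas the phase of background EEG varies. At electrode e, a trial's Fourier coefficient at the flicker frequency is therefore F(e) = S(e) + N(e), a repeatable signal plus noise.

Averaging n independent trials preserves S and divides noise power by n. Expected evoked power is thus |S(e)|² + σ²(e)/n, where σ² is the single-trial noise power. With similar noise across electrodes, detection is easiest where |S| is largest, usually over posterior scalp opposite the patch.

An attention comparison concerns another quantity, the change in S between conditions. Under pure gain g, that change is (g − 1)S(e), which shares the response's peak. If attention reshapes the map, the change can lie elsewhere, even ipsilaterally. Peak selection can then miss it despite pooling conditions, which is the reason to test such differences across the scalp with cluster-based permutations.

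Here, however, the students attended to the central dot on every trial. There is no attended versus unattended difference to locate. The quantity sought is S itself, so the usual peak electrodes are appropriate, and the procedure follows directly.

1. Remove the first 0.5 seconds to exclude the onset transient.

2. Detrend and Fourier transform the remaining ten seconds. These contain 60 and 75 complete cycles, placing each tag on its own bin.

3. Calculate |mean(F)|² at each electrode, separately for odd and even trials.

4. Pick the few strongest posterior electrodes for each tag from the group's odd trials, so that selection cannot favour noise in the test data.

5. In the even trials, average power over those electrodes and divide the value at the tag by the mean of nearby bins, excluding the other tag.

6. Test across students whether this ratio exceeds one, its approximate value for noise alone, correcting for two tags.

A reliable, narrow peak at each frequency establishes what the instructor needs.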